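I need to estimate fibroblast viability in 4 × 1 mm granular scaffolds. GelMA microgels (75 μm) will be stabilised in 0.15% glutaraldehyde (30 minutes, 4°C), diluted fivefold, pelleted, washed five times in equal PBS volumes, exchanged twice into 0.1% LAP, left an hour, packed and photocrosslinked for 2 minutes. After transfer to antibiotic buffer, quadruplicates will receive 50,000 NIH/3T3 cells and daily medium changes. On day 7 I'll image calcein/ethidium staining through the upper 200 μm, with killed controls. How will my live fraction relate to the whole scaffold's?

Glutaraldehyde is the reagent most capable of harming the cells, so its carryover is worth calculating. A 0.15% solution is about 15 mM, falling to 3 mM on dilution. Even if each of the five washes and two LAP exchanges only halves it, roughly 25 µM remains. Transferring a 13 µL scaffold into around 1 mL of buffer brings that below 1 µM, before any medium changes or allowance for reaction with gelatin. Diffusion out of 75 µm beads takes seconds to minutes, so they hold no lasting free reservoir, and medium amines will cap remaining bound aldehydes. Toxicity is therefore unlikely. LAP radicals are gone before seeding, and unused LAP and antibiotics wash out similarly.

Glutaraldehyde also makes gelatin autofluorescent, potentially in both imaging channels. To distort the count, that background would have to hide ethidium-positive nuclei. After this mild treatment, small bright nuclei should remain distinguishable from broad 75 µm spheres, and the killed controls will show whether they are detectable throughout the stack.

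Finally, packing and resting on plastic restrict supply to the underside, while imaging samples only the top fifth. Complete retention would give roughly four million cells per mL, with an initial oxygen drop across the scaffold of a few tens of µM against about 200 µM in air-saturated medium. Proliferation could make the bottom centre hypoxic by day 7, but substantial death is less likely. The pores and sides are open, glucose is replenished daily, 3T3 cells tolerate low oxygen, and surface seeding tends to leave fewer cells at depth.

The measured live fraction should therefore be high and reasonably close to that of the whole scaffold, perhaps slightly above it. It should be reported as the viability of retained cells in the upper 200 µm. Staining a bisected scaffold would document the deeper region if needed.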